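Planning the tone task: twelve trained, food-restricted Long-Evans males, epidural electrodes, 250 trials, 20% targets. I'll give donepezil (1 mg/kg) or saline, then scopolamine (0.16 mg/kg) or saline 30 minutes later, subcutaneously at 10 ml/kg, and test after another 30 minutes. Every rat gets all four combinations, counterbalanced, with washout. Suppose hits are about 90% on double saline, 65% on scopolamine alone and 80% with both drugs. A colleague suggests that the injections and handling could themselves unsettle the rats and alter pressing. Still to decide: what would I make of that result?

Scopolamine lowers hits by 25 percentage points, and donepezil restores 15 of them. If reading this as a partial pharmacological reversal were wrong, the cause would have to be something that differs between conditions and escapes the controls.

Handling is a poor candidate. Two injections at 10 ml/kg are sizeable, roughly 3 to 4 ml each for an adult male, and could unsettle a rat. However, every condition has the same injections, volumes and waits, and counterbalancing spreads habituation across treatments. The 90% baseline already includes that disturbance and shows that performance survives it well. To explain the pattern, handling would have to cost 25 points in one condition and 10 in another despite being identical. Stress might slightly modify drug sensitivity, but the differences would still be drug effects.

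What saline cannot reveal is why a drugged rat misses a target. Scopolamine can dry the mouth, reduce the appeal of food and slow responding, while donepezil could restore pressing without restoring discrimination. Some contribution is plausible at this dose, which limits a claim specifically about attention, although it leaves the reversal itself intact. The session's own data help here. More hits with steady or fewer false alarms would indicate better discrimination, whereas a parallel rise in both would suggest greater readiness to press. Latencies and late-session misses would help to identify slowing or lost motivation.

The result should therefore be read as scopolamine impairing target performance and donepezil partly reversing the impairment, recovering about 60% of the deficit and leaving hits 10 points below baseline. That fits acetylcholinesterase inhibition raising acetylcholine to compete with muscarinic blockade. The donepezil-only condition will show whether the drug also helps unimpaired rats, although there is little room above 90%. Injection and handling do not explain the pattern, and the design needs no change on that account.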